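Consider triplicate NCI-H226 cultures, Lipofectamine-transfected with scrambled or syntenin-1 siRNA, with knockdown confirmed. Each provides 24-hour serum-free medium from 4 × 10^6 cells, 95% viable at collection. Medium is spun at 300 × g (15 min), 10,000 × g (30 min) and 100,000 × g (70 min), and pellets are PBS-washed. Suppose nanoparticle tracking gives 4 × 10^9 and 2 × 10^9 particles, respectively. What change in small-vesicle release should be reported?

Report that syntenin-1 knockdown reduced small-vesicle release by about 50%, measured as particles recovered in the 100,000 × g pellet.

The control yield is 4 × 10^9 particles divided by 4 × 10^6 cells, or 1,000 particles per cell over 24 hours. The knockdown yield is 500 per cell. Cell number, collection time and processing are matched, so the values can be compared directly, and serum-free medium avoids a contribution from serum particles.

Fragments of Golgi or other organelles from damaged cells can pellet with vesicles, and nanoparticle tracking would count them too. To create this difference, however, the controls would have to shed about 2 × 10^9 more fragments than the silenced cultures. Both groups received Lipofectamine and both are 95% viable, so there is no sign of the unequal damage that would require. The 300 × g and 10,000 × g spins also remove cells and most large debris. Any remaining background should be similar in both groups and would make the reduction look slightly smaller. For example, subtracting a hypothetical 2 × 10^8 fragments from each count would change it only from 50% to about 53%.

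The result is therefore a twofold decrease, from about 1,000 to 500 recovered particles per cell in 24 hours, presented with the variation among triplicates. This fits the role of syntenin-1 in promoting exosome formation.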